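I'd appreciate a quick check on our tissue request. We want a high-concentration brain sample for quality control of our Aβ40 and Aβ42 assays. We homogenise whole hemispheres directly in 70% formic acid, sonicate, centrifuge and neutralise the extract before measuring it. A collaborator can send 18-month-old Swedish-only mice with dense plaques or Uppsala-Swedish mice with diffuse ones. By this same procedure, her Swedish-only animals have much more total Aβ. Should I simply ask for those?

Yes, ask for the Swedish-only brains. Total Aβ becomes a poor guide when you measure aggregates in a saline supernatant spun at around 16,000 g. In that preparation, dense cores are mostly discarded with the pellet, while diffuse plaques seem to release fragments that stay suspended. A line with less Aβ can then give more signal.

You put the whole hemisphere into formic acid, which dissolves dense and diffuse deposits before the spin. Loose plaques therefore have no advantage, and your collaborator's totals describe the very quantity you need.

Extract one hemisphere by your normal procedure and neutralise it as usual. Run a dilution series in both assays, confirm that the dilution-corrected concentrations agree, and find the dilution that puts each peptide in its working range. Multiply the extract volume by that dilution factor to estimate the supply per hemisphere, and request enough tissue for the more demanding assay. Then pool, aliquot and check recovery after freezing. You do not need to compare centrifugation speeds or pilot the other line.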